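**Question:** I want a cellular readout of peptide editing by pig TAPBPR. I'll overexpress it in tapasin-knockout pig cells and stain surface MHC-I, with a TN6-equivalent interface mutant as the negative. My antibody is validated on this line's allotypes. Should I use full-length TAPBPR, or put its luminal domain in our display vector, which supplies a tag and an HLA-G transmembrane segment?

**Best answer:** Antibody recognition is the usual concern with pig cells, but your validation covers that.

I'd look harder at treating a slightly altered protein as dead, since small changes often spare some function. In yeast proteasomes, clipping one residue from the Rpt2 docking tail leaves the complex apparently stable, possibly through remaining contacts, whereas removing three exposes a weakness. Your mutant might likewise keep contacts that support rescue, making its interface look dispensable.

Start with the display vector. Human TN6 loses binding to folded MHC-I, yet at full length it restores surface HLA-A\*02:01, probably by assisting nascent molecules. With the HLA-G anchor, TAPBPR reaches the surface, and wild type rescues while TN6 doesn't.

Pig may differ, so pilot both proteins in both formats against empty vector, checking total and surface TAPBPR. Treat rescue as an editing proxy only if the wild-type chimera works and its equally expressed mutant sits near vector.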